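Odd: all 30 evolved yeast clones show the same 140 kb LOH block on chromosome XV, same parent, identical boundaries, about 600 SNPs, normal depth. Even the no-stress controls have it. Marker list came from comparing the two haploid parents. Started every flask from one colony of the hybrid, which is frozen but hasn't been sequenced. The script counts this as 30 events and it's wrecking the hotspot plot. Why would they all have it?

The LOH was almost certainly in the colony that started every flask. Identical boundaries in all 30 clones, controls included, indicate one inherited event, and normal depth fits mitotic recombination before the experiment began. Less likely, the haploid you actually mated differed there from the version you sequenced, so the hybrid was never heterozygous at those markers.

To tell which, Sanger sequence three markers inside the block and one outside, using the frozen hybrid and both parent stocks. Sample a scrape of the hybrid, since one colony could hide a mixture.

- If the parents differ and the hybrid is homozygous, the LOH predates freezing.
- If the hybrid shows both alleles, your founder was probably a variant within that stock. Test individual colonies before reusing it.
- If the parents match each other, correct the marker list.

You can fix the plot now. Mask the block in all clones, rerun the caller, and remove those 140 kb from the denominator for rates. Label the region as uninformative so nobody reads it as a cold spot. The rest of the experiment remains usable, though check for smaller tracts and mutations shared by all 30.

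I'd also sequence the frozen hybrid to about 50x and keep only markers heterozygous in it. Next time, start from several colonies, freezing and sequencing each founder.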